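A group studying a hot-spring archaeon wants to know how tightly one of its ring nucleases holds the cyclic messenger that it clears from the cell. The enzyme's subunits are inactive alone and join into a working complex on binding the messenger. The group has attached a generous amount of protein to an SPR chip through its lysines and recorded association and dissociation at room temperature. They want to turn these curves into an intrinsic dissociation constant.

Start by counting the ways bound messenger can disappear. Let B be occupied sites, T total sites and L free messenger concentration. Binding proceeds at kon × L × (T − B), and intact release at koff × B.

Closely coupled subunits can also assemble. If a fraction f of bound messenger lies in active complexes, and products leave quickly, cleavage removes it at f × kcat × B. Approximately, then,

dB/dt = kon × L × (T − B) − (koff + f × kcat) × B.

This has the form of ordinary 1:1 binding, so a good fit cannot expose the extra loss. It returns

KD,app ≈ KD × (1 + f × kcat/koff).

The bias is towards weaker binding. For a tight binder it can reach tens of fold, and room temperature need not slow a thermophilic enzyme enough to prevent it. The procedure follows from eliminating f × kcat.

**Drive f towards zero.** Prepare about six surfaces from twofold protein dilutions spanning 1 µM to 30 nM. Keep Rmax, equal to immobilised RU × messenger mass/protein mass, detectable.

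**Set kcat to zero independently.** Obtain an uncleavable analogue, fully 2′-fluoro if the 2′-OH attacks, and verify its resistance by HPLC after incubation with enzyme.

**Find the limit.** Measure both compounds on all surfaces by single-cycle kinetics, starting with threefold steps across 0.1–200 nM, 120 s injections and 600 s dissociation. Plot fitted KD against immobilised RU. The native value should descend to a plateau, the intrinsic KD, near a flat analogue line. A sloping analogue line calls for checking avidity or mass transport. If signal fails before the plateau, state an upper bound and use the analogue cautiously, since modification can change affinity.

**Reduce f another way.** A single biotin tether on the stacking face opposite the pocket should reproduce the plateau.

This rough model has indirect support from only one protein, so these controls also test whether it applies.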